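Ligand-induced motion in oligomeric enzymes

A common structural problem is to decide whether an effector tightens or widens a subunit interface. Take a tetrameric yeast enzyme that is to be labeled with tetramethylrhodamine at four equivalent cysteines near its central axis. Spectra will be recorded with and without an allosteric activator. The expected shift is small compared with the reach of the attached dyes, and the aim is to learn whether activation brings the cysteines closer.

Determine the direction of motion from homo-FRET anisotropy or independent structural data, and reserve the rhodamine dimer band for detecting a change of state. This rule applies whenever the dyes could make contact in both conformations.

The band near 520 nm arises from H-dimers, in which two dyes stack face to face. It is tempting to treat its growth as compaction, but neighboring dyes stack only if they can align. A variant of the potassium channel KcsA illustrates the danger. When it is solubilized in detergent and heavily labeled with tetramethylrhodamine at the inner gate, acid increases both the separation of the sites and the dimer absorbance. This behavior is not established for other proteins or for ligand binding, so the working assumption for an enzyme is that widening could either increase or decrease stacking.

Begin with two preparations. The first should contain about 0.4–0.6 dyes per subunit, giving a mixed population averaging roughly two per tetramer. The second should contain about 0.05, so that labeled tetramers usually have only one.

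Next, measure the anisotropy of each, with and without activator. Homo-FRET is energy migration among identical fluorophores, and it lowers anisotropy as they approach. The amount by which the first preparation falls below the second therefore follows proximity. Measure fluorescence lifetimes under the same conditions and confirm that they do not change, since a shortened lifetime raises anisotropy and can imitate separation. The comparison yields a direction, whereas distances require explicit modeling of dimers and label distribution.

Finally, obtain blank-corrected A520/A554 for a single heavily labeled batch in both states. Set these values beside the independently determined separations. If the more open interface has the higher ratio, extra dimer cannot be read as approach in this enzyme.

Use the ratio thereafter for routine activator titrations. Describe the interface as tightening when activator increases the extra depolarization, and as widening when activator reduces it.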